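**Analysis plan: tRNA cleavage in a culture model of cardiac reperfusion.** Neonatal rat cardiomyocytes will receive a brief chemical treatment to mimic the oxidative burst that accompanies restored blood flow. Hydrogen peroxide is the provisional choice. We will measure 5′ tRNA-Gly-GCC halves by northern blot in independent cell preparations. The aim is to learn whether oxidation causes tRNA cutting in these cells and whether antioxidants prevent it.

The stressor will be selected before the main experiment, because a blank peroxide lane could wrongly suggest that no oxidant triggers cleavage. In human U2OS cells, peroxide alone induces little or no production of halves. Menadione and arsenite both induce it, but only menadione's effect is prevented by N-acetylcysteine (NAC). Published results are mixed from one laboratory to another, and we will establish the response of rat heart cells directly.

1. **Compare agents.** Each preparation will be divided among vehicle, 100 µM menadione, 500 µM sodium arsenite and 1 mM hydrogen peroxide for two hours, all with and without 5 mM NAC. These conditions have yet to be validated in cardiomyocytes.
2. **Add a second antioxidant.** Further wells will receive a non-thiol antioxidant, alone and with menadione. NAC could protect by reacting with menadione itself, so its effect cannot settle the mechanism. Ascorbate is excluded because it forms peroxide with menadione.
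3. **Assess survival.** Viability will be measured in matched wells at harvest, against a threshold fixed beforehand.
4. **Quantify cleavage.** On unsaturated images, we will divide the signal from halves by the sum of halves and full-length tRNA. Treatments will be compared within preparations, with each preparation counted as one replicate.
5. **Interpret protection.** Menadione-induced cleavage will be reported as oxidation-driven only if both antioxidants block it. If NAC alone does so, we will call it NAC-sensitive.
6. **Fix the conditions.** If survival is poor or the agents behave differently, we will vary concentration and exposure time and select from those results. Peroxide remains eligible if it gives clear, antioxidant-sensitive cleavage in living cells.

If viable cardiomyocytes reproduce the U2OS pattern, the main study will use 100 µM menadione for two hours, with menadione plus NAC as its control.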